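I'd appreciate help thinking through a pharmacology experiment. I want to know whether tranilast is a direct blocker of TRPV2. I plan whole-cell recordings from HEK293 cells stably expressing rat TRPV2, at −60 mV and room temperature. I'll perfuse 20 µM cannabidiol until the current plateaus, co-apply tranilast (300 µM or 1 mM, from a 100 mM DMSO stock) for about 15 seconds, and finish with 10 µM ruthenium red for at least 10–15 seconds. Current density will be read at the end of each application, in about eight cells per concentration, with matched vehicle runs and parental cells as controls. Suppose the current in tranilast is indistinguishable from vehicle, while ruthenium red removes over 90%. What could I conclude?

Tranilast must first stay dissolved on its way from DMSO to the cell. It is poorly soluble as the neutral acid, but is mostly ionised at physiological pH. Some loss at 1 mM is possible, so solutions should be fresh and checked for crystals. However, hiding a blocker active at the customary tens of micromolar would require losing nearly all the drug, which is unlikely.

It must then reach its site. Fifteen seconds is ample for ordinary extracellular block at these concentrations, and ruthenium red confirms solution exchange. An anion could reach an intracellular site more slowly, although the large concentration excess should favour at least some inhibition.

Finally, binding must reduce the current. Strong cannabidiol activation could mask a competing or closed-state inhibitor, but should not conceal ordinary open-pore block. Ruthenium red sensitivity, together with unresponsive parental cells, shows that the signal is TRPV2 current with little leak.

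The supported conclusion is that tranilast, at up to a nominal 1 mM, does not acutely block cannabidiol-activated rat TRPV2 under these conditions. That is good evidence against a conventional direct blocker. Slow, trafficking-mediated or agonist-specific inhibition remains untested, and a broader claim would need several minutes of preincubation and a second agonist.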